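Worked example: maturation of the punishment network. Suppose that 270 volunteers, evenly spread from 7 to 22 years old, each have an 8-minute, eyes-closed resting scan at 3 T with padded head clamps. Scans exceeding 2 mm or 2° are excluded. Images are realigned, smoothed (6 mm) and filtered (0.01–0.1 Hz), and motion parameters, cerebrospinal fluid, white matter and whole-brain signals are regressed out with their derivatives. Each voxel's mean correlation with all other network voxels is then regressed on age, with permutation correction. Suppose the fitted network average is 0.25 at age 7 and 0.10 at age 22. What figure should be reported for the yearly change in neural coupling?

The arithmetic gives me (0.10 − 0.25)/15, or −0.01 per year, but what else separates a seven-year-old from an adult in a scanner? Children generally move considerably more, even with padding. Movement adds shared signal to voxels, especially nearby ones, and because it tracks age, it won't average away across 270 people.

Would the cleaning remove it? A 2 mm limit admits repeated jerks of a few tenths of a millimetre, enough to distort correlations. Motion regressors miss some of the resulting signal disruption, and filtering spreads it into neighbouring frames. Whole-brain regression removes much of the widespread artefact, but leaves a distance-dependent bias favouring short connections. That could produce higher childhood correlations and plausibly account for a substantial part of the 0.15 difference, though I can't determine its share from these numbers.

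I would report −0.01 correlation units per year only as the age slope of measured connectivity, confounded by motion. No figure for neural coupling is justified yet. To get one, I would censor high-motion frames, equalise the retained data, and refit with mean framewise displacement as a covariate, checking whether the slope survives in a motion-matched subset.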